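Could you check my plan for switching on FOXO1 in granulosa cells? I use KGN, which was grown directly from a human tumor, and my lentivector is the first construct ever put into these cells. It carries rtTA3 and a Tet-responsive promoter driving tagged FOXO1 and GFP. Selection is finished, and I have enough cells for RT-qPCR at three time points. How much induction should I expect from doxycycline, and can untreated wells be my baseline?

Expect a low baseline and a rise of roughly 10-100-fold, and plan on using the untreated wells.

That forecast fails when a host already makes the Tet-Off activator tTA, as the granulosa line HGrC1 does from its immortalization. There, tTA runs the promoter without any drug. Your KGN cells came from a tumor and received no earlier constructs, so they have no source of tTA. An ordinary Tet-On experiment is appropriate.

Seed matched wells in medium with tetracycline-free serum, add doxycycline or vehicle, and collect RNA at 0, 24 and 48 hours. Photograph GFP at a fixed exposure before each harvest. Use primers specific to the tagged transcript so that endogenous FOXO1 does not inflate the baseline.

For each sample, subtract the reference Ct from the transgene Ct to get ΔCt. Fold induction is 2^(untreated ΔCt − treated ΔCt), so your expected range corresponds to about three to seven cycles. Once you see that untreated expression is a small fraction of treated expression, go on to your functional assays.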